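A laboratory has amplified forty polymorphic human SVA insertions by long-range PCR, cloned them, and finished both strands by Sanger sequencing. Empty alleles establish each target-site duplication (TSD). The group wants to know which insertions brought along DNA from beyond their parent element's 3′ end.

The usual rule, 30 extra bases mapping uniquely, undercounts. Transcription leaving a parent's tail enters its TSD first, so the shortest transductions, about 9 bp, often contain nothing else. Nine bases recur throughout a genome, but match N candidate flanks by chance only about N/4^9 times, more if A-rich. Therefore, choose parents by shared variants and match the extra bases immediately after their tails, using unrelated SVA flanks as controls.

Parents also copy the same flank repeatedly, so longer segments can map several times. Exclude hits followed by poly(A) or sharing an SVA's TSD pair to find the origin.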